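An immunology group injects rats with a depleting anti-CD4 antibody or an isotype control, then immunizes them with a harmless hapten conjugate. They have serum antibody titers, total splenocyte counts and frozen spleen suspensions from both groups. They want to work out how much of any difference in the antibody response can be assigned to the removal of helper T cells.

Begin with what the injected antibody binds. In rat spleen, its targets include CD4 T cells, macrophages, monocytes and most marginal zone (MZ) B cells. Nearly half of MZ B cells carry about as much CD4 as the T cells do, whereas mouse MZ B cells lack it.

Let M be the starting number of MZ B cells. Let b and d be the fractions that are CD4-bright and CD4-dim, and let p and q be their respective chances of removal. Ignoring replacement, the number remaining is:

M remaining = M × (1 − bp − dq).

Since b is close to one half, efficient removal of bright cells alone would leave about half of M. Any removal of dim cells lowers that further, and the survivors are biased toward low CD4. For follicular B cells, b and d are near zero, so they should be spared. Treatment may thus remove potential antibody producers along with their helpers, and titers cannot distinguish the two effects.

Staining does not supply p or q, and actual depletion of these cells has not been measured. The group must therefore count them.

1. Stain both groups' suspensions, keeping CD4 out of any exclusion channel.
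2. Gate live singlets and exclude CD11b/c-positive and OX-62-positive cells.
3. Identify MZ B cells as CD45RA-positive and HIS57-bright, or IgM-high and IgD-low. Gate follicular cells separately.
4. Require CD3 or TCRαβ when counting CD4 T cells, remembering that injected antibody can mask CD4.
5. Multiply each population's fraction of live cells by the total viable splenocyte count. Confirm with fresh cells if thawing losses are substantial.
6. For each population, divide the mean treated count by the mean control count.

The MZ ratio estimates 1 − bp − dq. If it lies well below the follicular ratio, MZ cells were selectively lost, and a changed titer cannot be assigned to T cells alone. If both are near one, B-cell loss is an unlikely explanation, although the function of CD4 on MZ cells remains unknown.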